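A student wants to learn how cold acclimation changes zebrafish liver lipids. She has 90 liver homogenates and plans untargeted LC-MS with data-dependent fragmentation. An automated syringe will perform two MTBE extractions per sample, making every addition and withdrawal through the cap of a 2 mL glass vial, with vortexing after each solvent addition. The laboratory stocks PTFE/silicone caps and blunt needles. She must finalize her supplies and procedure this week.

**Question 1. Should she use the stocked supplies?**

No. She needs plain PTFE discs without elastomer backing. A PTFE/silicone septum reseals, but repeated punctures crack its facing and let vortexed MTBE reach the silicone. The extracted polysiloxanes can suppress ionization and consume scans intended for lipids. Plain discs should make these peaks about a hundred times smaller, or better.

She also needs a conical, side-port needle (point style 5), because blunt needles sometimes cut plugs from the discs, causing clogs and debris.

**Question 2. How should she run the extraction?**

She can start from these plasma volumes and confirm that they suit her homogenate.

1. Add labeled internal standards to 25 µL of sample and bring it to 800 µL in 50% methanol.
2. Add 750 µL of MTBE, vortex, centrifuge, and collect about 520 µL of upper phase.
3. Add 600 µL of pure MTBE, vortex, centrifuge, and collect about 860 µL. Omitting this round loses phospholipids and lysophospholipids, and premixed MTBE/methanol/water can separate in its reservoir.
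4. Adjust both withdrawals to the layers she sees, finally leaving about 100 µL of organic phase above the interface.

Pierced discs stay open, so waiting vials should be kept at about 4°C and processed promptly. She should not assume they are fit for storage.

**Question 3. How can she tell that the setup works?**

She should send blanks with each closure through all the piercing and mixing, then compare the polysiloxane series spaced 74.019 Da apart. An unpierced blank would conceal the contamination. This check matters because experience is limited to one platform, and lower background does not guarantee more lipid identifications.

She should also inspect for fragments and leaks, and weigh pierced vials across the longest wait. Finally, she should measure linearity, precision, carryover, and recovery by lipid class, watching triglycerides and cholesterol esters especially.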